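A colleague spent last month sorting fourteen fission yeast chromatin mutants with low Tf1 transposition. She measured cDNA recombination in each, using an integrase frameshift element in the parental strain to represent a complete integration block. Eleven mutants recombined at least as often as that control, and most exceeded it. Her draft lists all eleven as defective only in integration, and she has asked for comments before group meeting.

Rescore these mutants against an integrase that is present but catalytically dead. Integrase protein raises recombination even without catalysis. Her mutants still encode it, whereas the frameshift removes it. Expect a pure Tf1 integration block to leave about two-thirds of wild-type recombination, and a frameshift a little under half. A mutant matching her control is therefore roughly a third short. Having so many strains beat the control was a warning.

She should make several active-site substitutions and confirm that they abolish integration while preserving protein levels. She should then assay them beside wild type, the frameshift and her mutants with one reporter, counting recombinants per viable cell in liquid culture.

The substitutions' mean, relative to wild type, is the baseline B. She can report each mutant's relative recombination R as R/B and set a cutoff for R slightly below B, guided by allele and replicate scatter. Lower scores suggest trouble with expression, reverse transcription, nuclear import or recombination itself. Passing strains remain late-step candidates unless Gag or integrase is down twofold or more.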